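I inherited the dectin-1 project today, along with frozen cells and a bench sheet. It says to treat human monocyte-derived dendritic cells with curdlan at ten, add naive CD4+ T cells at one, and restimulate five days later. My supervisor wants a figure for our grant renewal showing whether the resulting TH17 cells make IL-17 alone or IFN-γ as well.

Ten to one gives me only three hours. The dendritic cells need far longer to activate TGF-β, so my T cells would start without their brake on IFN-γ, and the following five days wouldn't undo that. I could get mostly co-producers where longer priming would give few.

I'll therefore run a donor-matched 48 h priming arm too, and spike duplicate 3 h wells with 20 ng/ml active TGF-β1. Then I'll divide double positives by all IL-17+ cells. A drop under both conditions would implicate late TGF-β activation. My figure will show both priming times.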